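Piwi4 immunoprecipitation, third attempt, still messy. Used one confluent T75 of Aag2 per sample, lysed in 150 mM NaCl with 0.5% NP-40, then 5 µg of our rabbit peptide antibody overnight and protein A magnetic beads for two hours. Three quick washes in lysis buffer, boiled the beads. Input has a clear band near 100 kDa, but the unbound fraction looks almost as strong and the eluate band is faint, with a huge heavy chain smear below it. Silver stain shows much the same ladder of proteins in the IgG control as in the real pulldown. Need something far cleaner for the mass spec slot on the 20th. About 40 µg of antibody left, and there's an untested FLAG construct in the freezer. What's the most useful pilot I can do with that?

Pilot the FLAG construct, since your peptide antibody probably binds native Piwi4 poorly. Save the remainder for blots.

- Send the plasmid for sequencing today, checking for an insect-active promoter, and transfect one T75 alongside an untagged control.
- At 48 hours, lyse as before with protease inhibitors, spin at 16,000 g for 15 minutes, and bind to anti-FLAG magnetic beads for two hours at 4°C.
- Split the beads, comparing five 5-minute washes at 150 versus 300 mM NaCl.
- Change tubes and elute with 150 µg/ml 3xFLAG peptide, leaving most antibody and background behind.

Blot input, unbound and eluate, and choose the gentlest wash giving a clean control on silver stain. If expression fails, try 10 µg of crosslinked antibody with precleared lysate and glycine elution.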